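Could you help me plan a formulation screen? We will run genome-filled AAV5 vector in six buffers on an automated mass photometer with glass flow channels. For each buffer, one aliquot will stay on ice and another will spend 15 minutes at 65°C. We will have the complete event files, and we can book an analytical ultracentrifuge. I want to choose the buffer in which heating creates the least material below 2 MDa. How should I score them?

Most people would subtract each cold aliquot's low-mass counts from those of its heated partner. That fails for full rAAV8 in phosphate-buffered saline on bare glass. Unheated, it gives a broad signal below 2 MDa even when ultracentrifugation shows no small species. The signal tracks capsids leaving the surface. Above about 60°C, capsids containing the proteins VP1 and VP2 turn sticky and that background shrinks, while real genomes can emerge.

Your serotype, buffers and channels are an open case. If they act similarly, subtraction could hide damage and reward whichever buffer makes capsids stick best. Work through these steps instead.

1. Replot every file to include negative masses, which record unbinding from the glass. Note whether the low-mass signal has a reflection below zero.
2. Count binding events, B, in the capsid mass window and unbinding events, U, in the equivalent negative window. Compute U/(B + U) for all twelve conditions. For orientation, heating takes that rAAV8 system from around 0.4 to around 0.05 or less.
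3. Measure each buffer alone. If it reproduces the spread, troubleshoot the buffer or instrument. If the reflected spread requires capsids and follows unbinding, leave it unassigned, because blank subtraction cannot fix it.
4. Wherever unbinding is scarce or a distinct positive peak appears, combine 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL of the nuclease Benzonase. Prepare a twin with water replacing enzyme, and hold both at 37°C for 30 minutes. A genome-sized peak lost only with enzyme is DNA. Released rAAV8 genomes appear near 0.7–1 MDa, but allow for your own genome's length.
5. Examine whatever remains by sedimentation velocity at 20,000 rpm and 20°C, reading at 230 and 260 nm.

Rank the buffers on confirmed DNA release and confirmed fragments, and keep unassigned counts out of the score.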